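A molecular biologist might assume that a heat-loving polymerase is finished once its reaction cools. But Dpo4 still works at 37 °C, extending leftover primers into duplexes that resist the enzyme added to digest them. An enzyme keeps acting for as long as it has substrate, whatever the protocol intends.

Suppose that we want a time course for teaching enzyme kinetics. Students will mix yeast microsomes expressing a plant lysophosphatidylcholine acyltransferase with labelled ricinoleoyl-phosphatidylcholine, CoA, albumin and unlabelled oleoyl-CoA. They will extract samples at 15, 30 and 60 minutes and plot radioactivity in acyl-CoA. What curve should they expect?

These tubes also hold enzymes that nobody intends to use, ready to convert whatever appears. Yeast thioesterases stand in for Dpo4, and ricinoleoyl-CoA for the primers. The curve will hug the baseline, wrongly suggesting little transfer.

Without albumin, these membranes happen to cleave ricinoleoyl-CoA about five times faster than oleoyl-CoA. Only oleoyl-CoA gains protection from albumin, and the unlabelled pool cannot keep nearly all released ricinoleate from becoming free acid.

A column can remove Dpo4, but these thioesterases share membranes with the enzyme we need. Have students isolate free acid from the chloroform layer by thin-layer chromatography and plot it plus acyl-CoA, subtracting empty-vector values. A parallel series with excess dithionitrobenzoic acid to trap CoA should stay nearly flat, distinguishing transfer from phospholipase action.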